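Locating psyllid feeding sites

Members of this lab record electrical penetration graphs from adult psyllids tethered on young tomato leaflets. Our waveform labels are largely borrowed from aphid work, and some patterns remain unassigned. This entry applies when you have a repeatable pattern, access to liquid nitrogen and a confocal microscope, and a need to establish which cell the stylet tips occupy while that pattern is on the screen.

1. Pilot both pouring directions, comparing stylet retention and tissue preservation. This procedure rests on experience with small aphids on thin melon leaves, and thicker tissue may freeze too slowly.
2. Secure leaflet and tether to one rotating holder, so that turning cannot tug the insect.
3. Position the psyllid underneath, and confirm from the trace that it is still feeding.
4. At the target pattern, pour nitrogen on the face opposite the insect. This is the crucial step, because a direct stream tends to carry an insect off and unseat its stylets.
5. Add powdered dry ice immediately to prevent thawing.
6. To fix the tissue while cold, use 95% ethanol for at least two days at −78.5 °C and one at −20 °C, then warm slowly.
7. Inspect every leaflet, since detached bodies can leave stylets behind. Dissect, stain and image, assigning a cell only when the tips are clear.
8. Budget at least two or three freezes per specimen, plus spares, because even aphids retain stylets only a third to half of the time.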